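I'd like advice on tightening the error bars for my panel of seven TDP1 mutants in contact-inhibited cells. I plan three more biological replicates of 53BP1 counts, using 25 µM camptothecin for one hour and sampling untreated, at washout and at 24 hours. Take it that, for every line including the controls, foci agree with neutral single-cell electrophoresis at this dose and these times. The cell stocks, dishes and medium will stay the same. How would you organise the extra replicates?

Repeat your existing treatment exactly, and score foci alone. The agreement you describe covers every line under the conditions you will use, so keeping those conditions is what lets the new counts stand for repair.

Without that agreement, I would want neutral comets before any ranking. A mutant can lose most of its foci and still carry breaks. TDP1 H263A does this in quiescent cells after camptothecin, appearing less impaired than H493R by foci and more impaired by comet at a twofold higher dose. Checking only a few lines, or checking at another concentration, would leave room for such a reversal. Your comparison has neither gap.

I would proceed as follows.

1. Start three independent sets of cultures on different days. Include all seven mutants and your controls in each set, so that a difference between days cannot pass for a difference between lines.

2. Bring the cells to contact inhibition in the usual dishes, and hold them there for the usual time.

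3. Apply 25 µM camptothecin for one hour, wash thoroughly, and return the cells to drug-free medium. Stagger the dishes if necessary to keep exposure equal.

4. Fix the untreated, washout and 24-hour samples. Stain each replicate as one batch, and image it with constant settings.

5. Code the images and count foci with your existing threshold. Subtract each line's untreated mean from its other two means, then divide the corrected 24-hour value by the corrected washout value to get the fraction remaining.

6. Combine the new replicates with the earlier ones. Calculate uncertainty across independent experiments, since nuclei from one dish are not independent replicates, and report mutants that you cannot distinguish as tied.

More comets would only repeat a comparison that is already settled for this panel. Book the microscope, and rank the seven mutants from the pooled foci data.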